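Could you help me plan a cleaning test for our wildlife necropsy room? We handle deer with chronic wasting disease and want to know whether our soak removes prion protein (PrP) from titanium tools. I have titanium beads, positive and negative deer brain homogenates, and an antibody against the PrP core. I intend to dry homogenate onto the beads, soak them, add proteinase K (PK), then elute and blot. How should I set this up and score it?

Base your scoring on whether PrP survives on positive beads while disappearing from matched negative beads. Do not require the usual 6–8 kDa downshift. PrP dried and digested on steel can remain as weaker bands at the undigested positions, so looking only for the shortened core could make a poor soak seem effective. The evidence is limited to one mouse-adapted strain on steel. Deer prions on titanium may well shift, so run uncleaned beads first to find out.

1. Coat beads with positive or negative homogenate, then dry and wash both sets identically.
2. Prepare both bead sets and both free homogenates with and without PK.
3. Begin with 25 µg/mL PK for 30 minutes at 37°C, shaking to keep the beads suspended.
4. Add reducing sample buffer straight to each digest so that released fragments are kept. Heat at 95°C for 10 minutes and load supernatant from equal amounts of beads, handling it as infectious.
5. Probe with your core antibody and examine both the full-length region, around 25–35 kDa, and the truncated region, around 19–30 kDa.
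6. Check the controls. Both bead sets must show clear PrP without PK. Digestion must clear the negative beads and negative homogenate, and must shift the positive homogenate. If negative beads retain signal, titrate PK until they clear, since until then you cannot exclude protection of normal PrP by titanium.
7. Compare your soak with water and sodium hydroxide treatments. With the controls satisfied, count surviving bands at either position as contamination. Expect some fading on digestion, but set no fixed ratio.

Check seeding activity by putting beads directly into a real-time quaking-induced conversion assay, using the largest load that leaves uninfected controls negative. Even with a blank blot, you would need a bioassay to claim that the soak removes infectivity.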